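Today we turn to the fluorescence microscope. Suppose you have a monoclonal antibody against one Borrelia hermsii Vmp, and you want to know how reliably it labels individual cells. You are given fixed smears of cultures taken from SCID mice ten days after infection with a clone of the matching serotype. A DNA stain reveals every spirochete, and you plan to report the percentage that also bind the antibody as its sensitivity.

That percentage assumes every cell still makes the original Vmp. Yet switching continues in a host without antibodies, and by day 10 you should expect founder and variants together in most cultures. An unlabeled cell may simply lack your target. So collect earlier, keep outgrowth short, and compare the vmp expression locus with the inoculum's before scoring slides. How early? Try day 3, remembering that undetectable switching at that point is known from immunocompetent animals. Evidence in SCID mice is sparse, so type samples from several days yourself.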